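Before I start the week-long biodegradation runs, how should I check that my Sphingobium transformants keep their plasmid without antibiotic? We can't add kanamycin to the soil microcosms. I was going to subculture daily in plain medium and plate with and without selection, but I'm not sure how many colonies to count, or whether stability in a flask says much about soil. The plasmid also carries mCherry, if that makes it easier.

Your passaging plan is a good first screen, but I'd add a small soil pilot. Flasks mainly measure loss during rapid division, while soil brings slower growth and stresses that may favour plasmid-free cells.

Wash three independent cultures free of kanamycin and dilute 1:1,000 daily, or whenever they have regrown, for five to seven transfers. Each gives about ten generations. Plate on nonselective agar at the start, middle and end, and score 200 to 300 colonies per replicate for mCherry. That gives roughly ±4 percentage points at 90% retention, and finding no negatives among 300 puts loss below about 1%.

Scoring fluorescence is more precise than comparing paired plate counts. Sphingobium's yellow pigment can mask the pink, so use a fluorescence imager with the parent as a control, and allow an extra day for maturation. Patch about 50 colonies, including dark ones, onto kanamycin to confirm that the two markers agree.

For the pilot, inoculate triplicate microcosms containing your pollutant and sample on days 0, 3 and 7. In live soil you need to recognise your strain without its plasmid. Streptomycin plates often help, as many sphingomonads are naturally resistant, but check your strain and include uninoculated soil. Otherwise use a rifampicin-resistant derivative or sterilised soil.

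I'd go ahead at 90% retention or better on day 7, and measure it in the real runs too. If it is much lower, move the construct into the chromosome with mini-Tn7.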